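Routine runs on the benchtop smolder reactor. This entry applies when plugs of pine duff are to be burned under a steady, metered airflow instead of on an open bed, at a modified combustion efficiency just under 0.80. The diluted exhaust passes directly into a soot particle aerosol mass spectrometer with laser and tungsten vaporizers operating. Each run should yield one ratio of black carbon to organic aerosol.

1. Count only C₁⁺–C₄⁺ (m/z 12, 24, 36, 48) as black carbon. Larger clusters, likely from laser charring of organics, contribute roughly 90% of the apparent signal in such smoke and lift the ratio above thermal-optical values.
2. Collect a parallel filter, because agreement needs confirming on each setup. Run NIOSH-870, correct for adsorbed vapor, and calculate elemental carbon/(1.8 × organic carbon).
3. Compare both sums with that reference. Keep the full sum if it matches, and use the filter if neither does. Otherwise, report the four-ion ratio.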